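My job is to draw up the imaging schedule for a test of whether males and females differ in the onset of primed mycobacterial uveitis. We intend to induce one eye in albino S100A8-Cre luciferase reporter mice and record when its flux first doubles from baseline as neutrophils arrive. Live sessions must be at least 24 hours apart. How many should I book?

Leftover luciferin is the usual concern with repeated imaging, but a full day allows it to clear.

I'm less comfortable timing a threshold crossing in a region that includes more than the target. If neighbouring material supplies much of the reading, and its contribution wanders, the crossing may mark a change in the neighbours. Sampling more often won't fix that.

In these mice the skin is already alight at baseline, probably drowning out the eye. Whatever the cause, the line yields no trustworthy acute difference between eyes, however neutrophil-heavy the disease. I could record no onset in sick animals, or a false one when the entire head brightens, and the sex comparison would mean nothing.

Before booking anything, I'll ask to switch to LysM-Cre, which labels more cell types but makes the inflamed eye distinguishable in a living mouse. That advantage isn't widely tested, so the first slots go to a pilot with shams and flow cytometry. I'll define onset as the first session when the difference between eyes, divided by that day's head fur flux, exceeds baseline and sham values. Provisionally, I need four sessions: baseline and days 1, 2 and 3, bracketing the expected peak.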